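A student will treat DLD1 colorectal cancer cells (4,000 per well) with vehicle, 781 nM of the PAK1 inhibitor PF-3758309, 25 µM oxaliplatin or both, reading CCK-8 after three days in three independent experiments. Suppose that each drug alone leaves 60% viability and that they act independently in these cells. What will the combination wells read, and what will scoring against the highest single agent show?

If the drugs act independently, I multiply the surviving fractions: 0.60 × 0.60 gives 0.36. The highest single agent reference is simply the better drug alone, which leaves 60%.

I wonder whether normalising to vehicle really cancels everything. After three days, those wells are the most crowded and could approach confluence or saturate the CCK-8 signal. That would inflate both single-drug percentages and make the combination fall below their product. If vehicle read 10% too low, I would get roughly 32% instead of 36%. That is a modest shift, and 4,000 cells is a reasonable seeding density, assuming a 96-well plate, matched solvent, subtracted blanks and development within the linear range.

I also expect PF-3758309 to inhibit more than PAK1 at 781 nM, since it is a potent inhibitor of other PAKs, including PAK4. That prevents assigning the effect specifically to PAK1. It cannot change this calculation, though, because the 60% already includes every target and independence is given.

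So I expect the combination wells to read about 36% of vehicle, or 64% inhibition. Against the highest single agent's 40% inhibition, that is an excess of about 24 percentage points. Software may label this synergy, but it shows only that the combination outperforms either drug alone, exactly as independent drugs should. I would have the student report it alongside the Bliss excess, which should be about zero.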